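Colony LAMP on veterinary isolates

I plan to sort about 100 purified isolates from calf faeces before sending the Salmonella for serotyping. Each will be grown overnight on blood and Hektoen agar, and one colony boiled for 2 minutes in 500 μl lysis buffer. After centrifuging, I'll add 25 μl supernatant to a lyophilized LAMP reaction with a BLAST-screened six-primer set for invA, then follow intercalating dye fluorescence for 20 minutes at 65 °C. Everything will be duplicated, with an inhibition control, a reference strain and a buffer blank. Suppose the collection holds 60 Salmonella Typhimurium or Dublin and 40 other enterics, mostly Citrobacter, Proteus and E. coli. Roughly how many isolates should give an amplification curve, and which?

The 25 μl of crude supernatant stands out, because it makes up essentially the whole reaction volume, and the colonies come from media containing haem or bile salts, both of which can inhibit amplification. However, a picked colony carries very little agar. Even a microlitre would be diluted 500-fold in the lysis buffer, and centrifuging removes the debris. A lyophilized reaction is meant to be rehydrated with this sort of volume, and LAMP polymerases tolerate crude lysates well. Inhibition is therefore unlikely to cost you any positives, and your inhibition control would reveal an exception.

There is also plenty of template. An overnight colony holds roughly 10⁷ to 10⁹ cells, and you are transferring a twentieth of the lysate. Even if boiling released only a tenth of the DNA, each reaction would receive tens of thousands to millions of copies, far above the usual detection limit. With six primers, including the loop pair, that should give a signal comfortably within 20 minutes.

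**You should expect about 60 isolates to amplify, namely the Salmonella Typhimurium and Dublin.** Both serovars carry invA, a conserved chromosomal invasion gene. Their curves should rise steeply at roughly 5 to 15 minutes, with the duplicates agreeing and the reference strain behaving similarly.

The other 40 or so should stay flat, as should the buffer blank. Citrobacter and Proteus can resemble Salmonella on Hektoen agar by forming black-centred colonies, but they and E. coli lack the Salmonella invA sequence that your primers recognize. The short run also leaves little time for the nonspecific products that can appear late in LAMP.

The assay will not distinguish Typhimurium from Dublin, so send all of the roughly 60 positives for serotyping as planned.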